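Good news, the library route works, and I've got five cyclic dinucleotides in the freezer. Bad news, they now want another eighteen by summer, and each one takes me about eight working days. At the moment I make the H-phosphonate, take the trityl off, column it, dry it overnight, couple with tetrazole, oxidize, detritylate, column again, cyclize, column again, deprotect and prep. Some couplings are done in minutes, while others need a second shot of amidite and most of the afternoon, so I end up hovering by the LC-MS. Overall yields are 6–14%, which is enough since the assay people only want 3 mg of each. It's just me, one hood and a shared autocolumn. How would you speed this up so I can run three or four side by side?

I'd switch to the Gaffney and Jones one-flask sequence, keeping only the column after cyclization. Try it on one of your five first, then run batches of four. Even at eight days per batch, that is about eight weeks.

At 0.1 mmol, detritylate with 3% dichloroacetic acid in dichloromethane containing ten equivalents of water, quench with pyridine (two per acid) and coevaporate three times from dry acetonitrile. The resulting pyridinium salt replaces tetrazole, so don't wash or column it. Your variable couplings are probably wet or incompletely dissolved, since columned triethylammonium salts can be poorly soluble in acetonitrile. The acid and pyridine treatment may help them dissolve, so keep it even for stock with the trityl already off. Confirm that the residue dissolves, then use 1.5 to 2 equivalents of sieve-dried amidite and check once at 30 minutes.

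Oxidize with three equivalents of tert-butyl hydroperoxide for 30 minutes, quench with bisulfite before concentrating, then detritylate and dry again. Cyclize in pyridine with 3.5 equivalents of the chlorophosphate DMOCP for ten minutes, then add water and 1.3 equivalents of iodine. Even 5% overall gives about 3.5 mg.

Make shared H-phosphonates in bulk, work in septum vials, deprotect together and book the prep ahead, since it becomes your bottleneck. Where you can choose, make the less soluble partner the amidite.

If an analogue misbehaves, precipitate its detritylated intermediate into ether to remove trityl residues (add activator if coupling comes next), or give it your old route at the end. Freeze a drop from every stage so you can troubleshoot without hovering.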